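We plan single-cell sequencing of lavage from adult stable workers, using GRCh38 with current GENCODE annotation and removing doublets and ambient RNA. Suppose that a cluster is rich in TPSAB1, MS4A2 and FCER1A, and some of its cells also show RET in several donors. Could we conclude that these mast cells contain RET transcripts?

Stray RNA from other cells is the usual objection, but your cleanup already addresses it.

An unexpected name in a familiar cell type does raise the question of whether the row is correctly labelled, since a misnamed gene lends all its counts to a false identity. In the horse reference EquCab3.0, tryptase apparently carries the symbol RET, so there you would check the encoded protein before believing the name.

Such confusion depends on a poorly established gene identity. Your donors are human, and in your reference both RET and the tryptases are well characterised, manually curated genes. The symbols can be read at face value. Report RET transcripts in a subset of mast cells, giving the fraction of positive cells for each donor.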